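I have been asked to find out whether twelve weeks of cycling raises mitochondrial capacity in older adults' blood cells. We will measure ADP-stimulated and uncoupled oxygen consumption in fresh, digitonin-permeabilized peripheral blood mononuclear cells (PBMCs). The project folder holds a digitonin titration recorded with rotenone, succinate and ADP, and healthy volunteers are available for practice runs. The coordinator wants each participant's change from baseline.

The natural move is to adopt the titration's peak dose. In PBMCs, though, that curve is biphasic and its peak is an overdose, so my training effect could partly reflect detergent sensitivity. Excess digitonin lowers uncoupled capacity (E) first, then ADP-stimulated capacity (P) too. Too little restricts ADP entry and understates P.

Before baseline visits, I will run the complete protocol, with saturating complex I and II substrates, on healthy cells at several lower doses, one per chamber. I will keep the dose where E roughly equals P and both stay high.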